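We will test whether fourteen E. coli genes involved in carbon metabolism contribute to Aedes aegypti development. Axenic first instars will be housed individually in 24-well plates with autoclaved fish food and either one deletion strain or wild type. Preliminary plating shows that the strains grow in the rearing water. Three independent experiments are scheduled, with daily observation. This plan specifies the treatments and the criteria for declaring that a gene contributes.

The primary analysis will compare each mutant with wild type at a starting density of 10³ CFU/mL, prepared from washed cells and verified by plating. We will raise this only if a pilot at 10³, 10⁴, 10⁶ and 10⁸, with axenic controls, shows that wild type needs more, since no optimum is established. Rations will be identical.

A parallel 10⁸ arm will assess rescue. It will never be used to exclude a gene, because that density can fully obscure substantial defects, probably through larvae digesting cells raised in rich medium.

Adulthood will be fitted with a binomial mixed model containing strain, dose and their interaction, with random effects for experiment and any shared flask. Stalling, pupal mortality and development time will also be reported.

Bacterial abundance will be measured repeatedly in water and in washed larvae, including fourth instars. A gene will be declared a contributor when low-dose development is impaired, abundance is normal and complementation repairs the defect. Impairment with reduced abundance will be classed as unresolved and retested at intermediate densities.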